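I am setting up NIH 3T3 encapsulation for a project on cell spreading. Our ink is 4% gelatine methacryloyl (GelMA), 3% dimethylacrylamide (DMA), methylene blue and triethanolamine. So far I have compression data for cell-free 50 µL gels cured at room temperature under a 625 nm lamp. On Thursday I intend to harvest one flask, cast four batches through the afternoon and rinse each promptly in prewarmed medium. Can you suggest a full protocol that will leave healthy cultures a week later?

Move both curing and washing to 4 °C, and let the cells warm up only after the DMA has been washed out. A short exposure can set the gel while most of this monomer is still free. Its toxicity rises steeply with temperature, probably through faster uptake, so your prewarmed rinse would heat cells that are still surrounded by it.

1. Reduce DMA to 2% or less. Install the lamp in a 4 °C enclosure, and chill the moulds and wash medium.
2. Harvest separately for each batch, because hours of waiting harm cells even on ice.
3. Dissolve the GelMA warm, then cool the ink as far as pipetting permits. Find that point without cells beforehand. Add cells and cast promptly.
4. Illuminate at 4 °C, starting with ten minutes at 625 nm and about 44 mW/cm². Cold slows crosslinking and also sets gelatine physically, so verify that a cell-free gel stays intact for an hour at 37 °C.
5. Wash once or twice at 4 °C, allowing ten minutes and about 3 mL of medium per gel each time. Thick gels may need longer.
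6. Change to fresh medium before moving the plate to 37 °C.
7. Repeat your compression measurements. This type of recipe can reach similar stiffness at either temperature, but other GelMA formulations become stiffer if chilled before curing. Give all four batches the same chilling time.
8. Assess viability on days 0, 1 and 7, and record spreading. Staining only on Thursday would miss delayed death. A loss of roughly a third on day one can still be followed by recovery.

Support for this procedure is limited to one fibroblast line and one chemistry, and the contribution of cold washing has not been isolated. Include a room-temperature control, with its own stiffness measurement, to see the benefit in your hands.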